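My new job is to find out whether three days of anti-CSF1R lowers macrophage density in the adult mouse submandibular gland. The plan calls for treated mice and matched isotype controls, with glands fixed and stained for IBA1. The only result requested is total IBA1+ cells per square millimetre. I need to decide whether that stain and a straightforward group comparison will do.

Would it matter which macrophages disappear? It would if I were claiming selective depletion or budgeting to sort each subset. CD206+ survival after this antibody differs among labs, so I would then need a pilot counting both populations on our regimen.

But my endpoint is total density, and that answers the question whichever subsets contribute to a fall. I will sample fields systematically, count IBA1+ cells blind to treatment, calculate one density per mouse and compare with the isotype group as planned.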